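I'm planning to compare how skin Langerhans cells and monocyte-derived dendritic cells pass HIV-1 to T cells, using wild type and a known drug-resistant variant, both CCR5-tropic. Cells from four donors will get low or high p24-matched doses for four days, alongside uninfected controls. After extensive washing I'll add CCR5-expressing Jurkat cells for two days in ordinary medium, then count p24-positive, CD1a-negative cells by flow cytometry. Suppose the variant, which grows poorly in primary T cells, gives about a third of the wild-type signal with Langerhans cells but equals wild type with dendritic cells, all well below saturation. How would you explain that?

Your signal starts with equal amounts of p24, which needn't mean equal numbers of infectious particles. However, the same stocks go onto both cell types, so a generally less infectious variant stock should lower both results while you are below saturation.

Over the next four days, virus can be degraded, held intact, or used to infect the cell and make progeny. Langerhans cells route much captured virus to degradation through langerin, so what they pass on at this stage should depend largely on productive infection through CD4 and CCR5. Monocyte-derived dendritic cells can also be infected, and they capture and hand on intact particles efficiently, although that store declines considerably over four days. Washing removes most free virus, leaving what each cell type has retained or goes on to produce.

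The virus then reaches the Jurkat cells, where two days without an inhibitor allows some further spread. Could the variant simply multiply more slowly there, as it does in primary T cells? It would need to lose about threefold in one or two rounds, and that loss should also appear in the dendritic cell arm, which uses the same readout. You see equality there, with no ceiling to hide a deficit. Dendritic cells would have to supply an almost exactly compensating advantage, which is possible but unlikely. Finally, the CD1a gate drops donor cells and any Jurkat cells stuck to them, but that loss should be similar for both viruses within each arm.

I would read this as a real, cell-dependent defect: the variant is passed on about threefold less well by Langerhans cells, most likely because it infects or replicates in them poorly, while dendritic cells tolerate or bypass its fitness cost. The Jurkat count doesn't separate reduced infection from reduced handover per infected cell. Measuring p24 in the CD1a-positive cells on day four would help locate the step, and I would expect fewer positive Langerhans cells with the variant.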